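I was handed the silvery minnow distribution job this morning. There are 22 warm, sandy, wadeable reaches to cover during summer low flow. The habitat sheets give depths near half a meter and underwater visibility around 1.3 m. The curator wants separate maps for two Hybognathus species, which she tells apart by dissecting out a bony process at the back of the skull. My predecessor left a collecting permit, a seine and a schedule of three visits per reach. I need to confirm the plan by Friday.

My first question is whether netting would throw away detections I could get more easily. That happens with open-water minnows that can be recognized underwater. For those, snorkeling can find the fish two or three times as often as a small seine, and visibility just over a meter would be no reason to prefer the net.

But these identifications depend on an internal bone. I could watch a school all afternoon without getting a usable record for either map. Every detection has to be a specimen, so the seine stays.

I'll keep the three visits, haul through all wadeable habitat with consistent effort, and preserve vouchers labeled by reach and date. Clarity, depth, velocity and temperature will go on every sheet. Once the curator has named the fish, I'll fit an occupancy model and estimate per-visit detection, p, for each species. If (1 − p)³, allowing for its uncertainty, leaves a substantial chance of overlooking an occupied reach, I'll ask for more visits. I can confirm the plan as written.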